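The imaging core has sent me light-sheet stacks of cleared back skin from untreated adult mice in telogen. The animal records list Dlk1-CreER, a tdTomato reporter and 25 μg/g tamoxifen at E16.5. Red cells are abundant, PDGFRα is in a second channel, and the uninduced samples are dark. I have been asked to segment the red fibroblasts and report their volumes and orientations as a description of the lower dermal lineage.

Can I let the red channel stand for one lineage? I would hesitate with an efficiently induced Lrig1-CreER line. That label extends beyond the arrector pili and dermal papilla typical of sparse induction, taking in papillary cells, much of the sheath, reticular fibroblasts and the occasional Sca1+ cell in the fat. Pooling those as upper dermis would blend several layers.

The records say Dlk1-CreER, however. When induced at E16.5, this driver should leave its label in the lower dermis of resting adult skin. Sharing a dose and reporter with the Lrig1 design does not give it the same problem, so I can do the job as requested.

I will set the intensity threshold against the uninduced stacks, segment red objects and retain the PDGFRα+ ones, leaving out mature adipocytes. After inspecting the outlines for merged or truncated cells, I will measure each cell's volume and the angle of its long axis to the skin surface. The results will be summarised per mouse and reported as Dlk1-traced lower dermal fibroblasts.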